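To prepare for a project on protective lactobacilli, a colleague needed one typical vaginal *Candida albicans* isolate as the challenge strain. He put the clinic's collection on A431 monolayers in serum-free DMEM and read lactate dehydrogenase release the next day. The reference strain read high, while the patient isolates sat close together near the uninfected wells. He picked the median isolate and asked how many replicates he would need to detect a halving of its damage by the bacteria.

The usual step would be to feed that isolate's mean and variance into a power calculation, but these readings offer almost no damage to halve. Most vaginal isolates filament poorly in serum-free DMEM, and without hyphae they do little to the monolayer. The reference filaments unusually readily, so its high reading hides the problem. His median isolate may simply be the middle of the noise.

He should rescreen before sizing anything. After starving the monolayers of serum overnight in RPMI-1640, he should use serum-free, phenol red-free RPMI for both the fresh medium and the inoculum. One yeast for every 100 epithelial cells, left for 24 hours, is sufficient. He should look for hyphae, then express damage as 100 × (isolate − uninfected)/(reference − uninfected), using controls from the same plate.

He can then choose an isolate that stays mid-range and above background over independent runs, and calculate replicates from its new mean and variance. That signal will probably be only a tenth to a third of the reference's, and the lactobacillus experiment should use the same medium.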